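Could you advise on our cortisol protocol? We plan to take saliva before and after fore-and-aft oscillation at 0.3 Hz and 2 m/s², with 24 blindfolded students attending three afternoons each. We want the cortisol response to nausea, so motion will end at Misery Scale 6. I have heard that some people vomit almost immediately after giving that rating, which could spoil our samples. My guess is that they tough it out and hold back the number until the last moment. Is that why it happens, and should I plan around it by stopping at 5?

Do plan around it. Over several sessions of this motion, roughly a quarter of participants retch or vomit at least once within 30 seconds of reporting 6. That applies to young, mostly male adults who are somewhat more susceptible than average.

Your explanation is possible, but the cause hasn't been established. Sickness might also surge from mild nausea within seconds. And if people do hold back the stopping number, they might simply hold back 5 instead. Here is what I would do.

1. Prepare for vomiting, which matters most whatever the cause. State it in the consent form and keep bags and cleaning materials at arm's length. The rate per session is poorly known, so cautiously allow for 18 of your 72 sessions. Decide beforehand how to flag saliva collected after an episode.

2. Teach students to say 6 at the first mild nausea. Give them a button that ends the ride at any score.

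3. Take ratings every 30 seconds, accept changes in between, and ask each time whether they feel any nausea. Don't relax when scores hold steady, because the jump can follow a plateau. An Oman model forecast cannot catch that, as it always flattens under constant motion.

4. Examine your idea in a pilot. Watch each student for five minutes after the stop, then ask when nausea began and how strong it was when the motion ended.

5. If nausea came well before 6 or was already strong, retrain and try stopping at any reported nausea. If retching followed the first mild nausea within seconds, try ending at the first rating of 5 or higher, or 4 for more caution. Neither change is proven to prevent vomiting, and a pilot without incident is no reason to drop precautions.

Stopping at 5 would sacrifice the nausea whose cortisol response you want. Start with 6, and have both the students and the room ready for vomiting.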